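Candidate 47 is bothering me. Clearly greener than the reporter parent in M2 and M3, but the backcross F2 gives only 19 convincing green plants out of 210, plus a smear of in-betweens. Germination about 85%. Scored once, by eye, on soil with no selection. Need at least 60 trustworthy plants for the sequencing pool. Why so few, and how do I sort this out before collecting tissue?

My best bet is one recessive mutation with variable expression, so that many of the expected 52 homozygotes are hiding among your in-betweens. Poor mutant germination could contribute, since about 37 seeds failed. Two required recessive loci would also fit, predicting about 13 green plants. Transgene silencing is the other possibility, especially if greenness drifts between generations.

First check what you crossed to. If it wasn't the homozygous reporter parent, transgene dosage is segregating and you need to genotype for it. Also look at the F1, because intermediate plants would suggest semidominance.

Then self the 19, about 40 intermediates and a few bleached plants, and score around 20 F3 seedlings per family. Uniformly green families from intermediates mean you were undercalling homozygotes. If only the convincing plants breed true, suspect two loci or poor transmission.

Meanwhile, sow about 800 F2 seeds on plates after three days of stratification, transplant even the stragglers, and grow them under even light with both parents. Score blind from photographs at two ages. Even your present rate should give about 60.

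Freeze a leaf from each plant separately, confirm the transgene is present, and pool only those whose progeny are uniformly green. If you fall short, 40 verified plants will map better than 60 with doubtful ones included.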